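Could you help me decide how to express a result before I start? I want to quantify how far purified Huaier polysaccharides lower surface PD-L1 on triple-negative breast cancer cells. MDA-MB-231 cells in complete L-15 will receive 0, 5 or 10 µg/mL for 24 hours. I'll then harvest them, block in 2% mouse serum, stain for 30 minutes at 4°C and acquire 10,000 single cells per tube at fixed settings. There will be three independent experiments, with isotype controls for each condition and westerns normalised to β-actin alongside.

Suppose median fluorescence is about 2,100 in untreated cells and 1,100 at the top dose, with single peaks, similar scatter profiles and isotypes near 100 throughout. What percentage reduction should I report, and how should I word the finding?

Your number begins as PD-L1 on attached cells and has to survive harvesting, antibody binding and gating, so it is worth checking what could be lost along the way.

At harvest, trypsin can clip surface proteins, and detached or dying cells can be discarded with the medium. Equal proportional clipping in every tube cancels in the ratio, so explaining your result would require treated cells to lose half their signal relative to identically handled controls. That is unlikely, and single peaks with similar scatter argue against a damaged or selected subpopulation. A brief, uniform harvest, preferably with EDTA, is sufficient.

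At staining, the antibody sees only accessible surface protein. PD-L1 that has been internalised, shed or degraded is missed, but each of those is a true surface reduction. Residual polysaccharide could in principle mask the epitope, though blocking half the sites after exposure to 10 µg/mL and washing would require unusually tight binding. Your westerns will help show whether total protein also falls. An unchanged band would be compatible with redistribution and would not contradict the flow result.

At the cytometer, the signal includes autofluorescence and nonspecific binding. The isotypes put this near 100 in every condition, so treatment is not shifting the background and you can simply subtract it. Specific fluorescence falls from 2,000 to 1,000, a 50% reduction, compared with about 48% without correction.

Report about 50%, calculated within each experiment and then summarised across the three. You could write: "Treatment with Huaier polysaccharides (10 µg/mL, 24 hours) reduced surface PD-L1 staining on MDA-MB-231 cells by approximately 50% relative to untreated cells, measured as isotype-subtracted median fluorescence intensity (mean ± SD, three independent experiments)." The single peaks indicate a shift across the population, so describe it as less PD-L1 per cell rather than fewer positive cells.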